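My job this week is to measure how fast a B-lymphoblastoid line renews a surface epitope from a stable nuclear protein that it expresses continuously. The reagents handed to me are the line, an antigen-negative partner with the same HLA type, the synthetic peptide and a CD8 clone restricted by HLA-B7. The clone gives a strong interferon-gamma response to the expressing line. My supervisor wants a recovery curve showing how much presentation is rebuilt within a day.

The standard approach is a brief acid wash followed by reculture, so I should check whether anything here argues against it. I would need something different for a class II epitope, which is considered resistant to short washes. There I would use pH 3.1 citrate/phosphate for 20 minutes on ice, because falling back on antigen induction could add days of lag. But HLA-B7 is a class I molecule, and a short wash ordinarily removes class I epitopes well. I will go ahead with the usual procedure.

1. I will titrate peptide and target numbers to find conditions below saturation, starting with 100,000 targets and 2,000 T cells per well.
2. I will wash the expressing cells in PBS and resuspend them gently in cold citrate/phosphate buffer, pH 3.1, for about two minutes. A parallel portion will stay in PBS.
3. I will neutralise with excess complete medium, wash several times and check viability.
4. I will take a sample at once, return the rest to culture, and collect treated and untreated cells at 2, 4, 8, 12 and 24 hours, checking viability again at the end.
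5. Each sample will be fixed on collection in 1% paraformaldehyde for 10 minutes, quenched in 0.2 M glycine for 10 minutes and washed. This prevents further recovery during the assay.
6. I will add the clone and measure interferon-gamma after 18 hours, using the antigen-negative partner for background. Acid-treated cells pulsed with peptide will show whether the targets can still stimulate.
7. For each time, I will plot (treated − background)/(untreated − background).

The first point should lie near zero, and I will adjust the exposure if it does not. The 24-hour point then gives my supervisor the fraction of T cell recognition restored within a day.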